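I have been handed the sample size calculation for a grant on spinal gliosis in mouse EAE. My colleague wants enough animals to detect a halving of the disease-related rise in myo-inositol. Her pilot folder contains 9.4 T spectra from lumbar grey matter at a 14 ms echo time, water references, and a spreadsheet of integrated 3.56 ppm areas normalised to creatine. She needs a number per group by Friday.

Before calculating anything, I need to know what those areas measure. In this tissue they are probably mostly glycine, which integration cannot separate from myo-inositol. Using the spreadsheet could give me a well-powered experiment on the wrong metabolite.

I will start by refitting to 4.2 ppm with both compounds in a basis matched to her sequence. I will discard spectra with water lines wider than about 28 Hz, confirm stable creatine/water, and note what fraction of each group gives Cramér-Rao bounds within about 15% for each compound.

If myo-inositol mostly fails, its rise is undetermined and I have no effect to halve. The few passing animals would be a poor foundation for a grant. I could offer glycine as an endpoint, but only as a measure of altered amino acid metabolism. Her gliosis aim needs astrocyte and microglial staining, with its own variance estimate.

Once we have a defensible endpoint, I will use roughly 16 × (standard deviation/target difference)² animals per group for 80% power at two-sided 5% significance, then divide by the expected usable fraction.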